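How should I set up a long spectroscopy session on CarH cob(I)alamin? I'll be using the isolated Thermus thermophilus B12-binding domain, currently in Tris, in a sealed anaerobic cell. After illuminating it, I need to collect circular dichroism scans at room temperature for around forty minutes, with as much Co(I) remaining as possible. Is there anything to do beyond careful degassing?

Best answer: Exchange the protein thoroughly into phosphate before you illuminate it, and keep it oxygen-free. This domain's Co(I) decays to Co(II) faster in Tris, where the wild type is fully converted in roughly an hour. Your scans would span much of that loss, and it would be easy to blame the seal or the protein alone.

One reasonable, unoptimised mixture is 50 mM sodium phosphate and 100 mM NaCl, pH 7.5. It slows the decay without stopping it, so start scanning promptly and watch the 388 nm band as you go.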